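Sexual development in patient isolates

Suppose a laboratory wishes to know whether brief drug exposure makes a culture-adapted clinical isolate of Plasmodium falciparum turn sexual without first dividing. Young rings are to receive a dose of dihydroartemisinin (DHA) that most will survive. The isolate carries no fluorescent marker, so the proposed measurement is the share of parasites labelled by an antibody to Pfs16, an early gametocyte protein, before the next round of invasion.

An early marker does not always track gametocyte numbers. When NF54-10.3-Tom rings meet subcurative DHA 1–6 hours after invasion, a larger share stain for Pfs16 in that cycle, although reporter and Giemsa counts barely move. This is a reason to check the stain before trusting it in a clinical isolate.

Conversion can be measured without a transgene. Divide synchronised rings into treated and drug-free cultures on day 0, pulse, and wash. Record total parasitaemia on day 1, ahead of schizont rupture, and thereafter suppress multiplication with 50 mM N-acetylglucosamine. Count gametocytes per red cell by Giemsa on day 4, then calculate:

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia

Quote gametocytaemia alongside it, and remember that converts killed by the drug go uncounted.

To check the antibody, use replicate cultures to compare treated-to-control staining ratios, per parasite and per red cell, with Giemsa ratios on days 4 and 6. Agreement supports the stain. A rise only per parasite implicates the denominator, while an excess of gametocytes confined to day 6 makes a later smear worth trying. Use the day-4 figure as the isolate's default measure.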